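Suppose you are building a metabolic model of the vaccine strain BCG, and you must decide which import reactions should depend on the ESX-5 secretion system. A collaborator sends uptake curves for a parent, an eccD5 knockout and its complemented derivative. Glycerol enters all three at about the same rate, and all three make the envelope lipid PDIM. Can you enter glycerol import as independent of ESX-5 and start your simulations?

Think about how that knockout came to exist. Losing an ESX-5 core gene is normally lethal unless the outer membrane is leaky, so the colony your collaborator picked may already have been defective. Glycerol could be slipping in through that defect. PDIM cannot reassure you, because a cell can make it and still leak.

Before you simulate, request a barrier test on all three strains. Each culture, at OD600 1.0, goes tenfold into 0.5% agar at 37°C, with 10 ml overlaid per 7H10 plate. The disc carries 200 µg ampicillin plus 25 µg clavulanic acid to block the beta-lactamase. Compare cleared areas on full lawns, in triplicate.

Now watch the complemented strain. If it secretes PE_PGRS proteins again yet remains hypersensitive like the mutant, suspect the background, and mark your reaction as unresolved. Those matching curves could conceal a real uptake defect.

The evidence here is thin, and BCG is an extrapolation, so check that this M. marinum dose separates your parent from a known leaky strain.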